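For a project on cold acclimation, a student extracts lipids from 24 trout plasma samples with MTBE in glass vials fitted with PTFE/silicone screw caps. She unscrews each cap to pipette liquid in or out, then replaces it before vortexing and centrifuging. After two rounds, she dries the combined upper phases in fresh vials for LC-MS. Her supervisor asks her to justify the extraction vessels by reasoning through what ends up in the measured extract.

The measured extract contains plasma lipids, reagent impurities, and anything dissolved from wetted surfaces. Vortexing throws MTBE against the cap, so the question becomes which layer of the septum it meets.

A laminated septum places PTFE toward the liquid and silicone behind it. When a syringe repeatedly passes through, that barrier fractures, and further vortexing washes polysiloxanes into the sample. Such a workflow calls for unbacked PTFE discs and a conical, side-port needle to avoid coring them.

This student makes every transfer with the cap off. No needle touches the septum, so its facing remains whole. The wetted surfaces are therefore glass, pipette tips, and PTFE, and extra mixing opens no path through to the silicone. The backing simply provides the springiness that seals in a volatile solvent.

It follows that she should continue with her PTFE/silicone caps, fitted with the PTFE toward the sample. She should add labeled standards before extraction, carry a routine procedural blank through both rounds, and compare the normalized lipid signals in the ordinary way.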